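Anyone milling frozen root would assume that the fastest setting gives the finest powder. From my reading, a magnetically driven mill can do better at a middling rate. Possibly the field flips before the impactor has finished travelling, so the blows become more frequent but feebler.

Fly geneticists have a similar surprise. A heat-switched gene starts DNA replication more uniformly across salivary nuclei at 35 °C than at 37 °C, probably because recovery from the stronger shock is uneven. Both dials raise a cost along with the benefit.

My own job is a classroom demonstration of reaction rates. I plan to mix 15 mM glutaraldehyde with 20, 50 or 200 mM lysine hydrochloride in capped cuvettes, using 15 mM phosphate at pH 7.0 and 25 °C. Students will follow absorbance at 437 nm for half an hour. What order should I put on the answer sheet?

I was about to assume that response climbs all the way up the dial, which fails whenever the cost grows faster than the benefit. My counterpart to feeble blows and uneven recovery is probably salt, since tenfold more lysine means tenfold more chloride. A sheet ranked by concentration would mark correct observations wrong.

The analogies can't give me the order, but it is known for this mixture: 50 mM colours fastest, then 20 mM, then 200 mM. I'll rehearse with 100 and 150 mM included, and add a cuvette of 50 mM lysine hydrochloride with 150 mM NaCl. If salt contributes, that curve should sink towards the 200 mM one. Unlike the coarse powder, the high doses do catch up, so I'll have students record early speed and 24-hour colour as separate answers.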